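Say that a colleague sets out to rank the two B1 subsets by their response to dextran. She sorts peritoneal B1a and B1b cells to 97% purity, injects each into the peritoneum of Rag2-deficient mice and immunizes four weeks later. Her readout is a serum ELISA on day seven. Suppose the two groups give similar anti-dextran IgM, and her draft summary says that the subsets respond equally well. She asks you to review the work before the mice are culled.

Count B1a and B1b cells in every recipient before accepting that summary. The ELISA compares two groups of mice, and it compares two subsets only if those mice still carry what they were given. In similar lymphocyte-deficient hosts, a highly pure B1a graft can give way to a mixture of both subsets while B1b grafts stay mostly B1b. Not every laboratory sees this, so her own animals must settle whether it applies to dextran.

She should proceed as follows.

1. Wash out each peritoneum twice with 2 ml PBS and count the live cells.
2. Gate B1 cells as CD19-positive, IgM-high, IgD-low or negative, CD43-positive and CD23-negative.
3. Use an isotype control to place the boundary between CD5-positive B1a and CD5-negative B1b cells.
4. For each subset in each mouse, calculate: subset number = live lavage cells × subset fraction of live cells.
5. Set the recovered proportions beside her post-sort analysis. Do the same for unimmunized recipients, adding them to the next cohort if she has none.

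If the phenotypes have held, her direct comparison stands. If the B1a recipients carry many CD5-negative cells, their antibody cannot be assigned to either subset. Dividing titers by total B cells leaves the two unseparated. Plotting titers against final B1b numbers is only descriptive, since CD5-negative cells might be either expanded contaminants or former B1a cells.

The controls guide the follow-up. Mixing without immunization calls for a test of outgrowth, and she should first try adding a few congenically marked B1b cells to the B1a input. Mixing confined to immunized mice suggests CD5 loss on activation or antigen-driven outgrowth, and calls for the same test.

Until the counts are in, her summary should say that recipients of the two preparations made similar amounts of anti-dextran IgM.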